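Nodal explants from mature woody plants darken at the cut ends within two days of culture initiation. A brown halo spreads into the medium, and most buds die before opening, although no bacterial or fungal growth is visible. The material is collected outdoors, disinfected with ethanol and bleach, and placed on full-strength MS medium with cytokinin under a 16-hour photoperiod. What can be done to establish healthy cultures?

This is almost certainly phenolic oxidation, best controlled by combining antioxidants, darkness and frequent transfers.

1. Collect young spring growth or basal sprouts, or force cut branches indoors, since these usually brown less.
2. Limit ethanol to 30 seconds and use about 1% sodium hypochlorite for 10 minutes, then rinse well.
3. Trim damaged ends under filter-sterilized ascorbic acid (100 mg/L) and citric acid (150 mg/L), and soak for 30 minutes.
4. Use half-strength MS or Woody Plant Medium with 0.5 g/L PVP and about 0.5 mg/L BAP.
5. Keep cultures dark for a week, transferring after 24 and 48 hours and whenever halos return.

If browning persists, try 1 to 2 g/L activated charcoal, remembering that it also adsorbs cytokinin. Bleached or water-soaked buds call for gentler disinfection.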